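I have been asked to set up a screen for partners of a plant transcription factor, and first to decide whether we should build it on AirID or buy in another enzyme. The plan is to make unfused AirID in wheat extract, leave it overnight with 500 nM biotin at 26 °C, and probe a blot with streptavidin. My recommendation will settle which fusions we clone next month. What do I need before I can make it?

I need a readout that can distinguish working enzyme from dead enzyme. Under these conditions, active unfused AirID leaves no detectable biotin band of its own, so the planned blot could make us abandon a good enzyme.

I'll purify some and give it an unbiotinylated AviTag protein of a different size. My starting mix will be 2 µM enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, for 30 minutes at 37 °C. That little ATP suits radiolabel detection, so I'll raise it if the signal is weak or absent. I'll probe for biotin and the enzyme's tag, beside a no-enzyme lane.

Substrate labelling will show catalysis, but wild-type BirA would pass too. Our screen depends on proximity labelling, so I'll also try AirID-p53 on GST-MDM2, with unfused AirID and a non-binding protein as controls. Even real partners sometimes escape labelling, which I must remember when reading the screen.

I'll keep whatever labels the substrate, and recommend cloning once the known partner is labelled above controls.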